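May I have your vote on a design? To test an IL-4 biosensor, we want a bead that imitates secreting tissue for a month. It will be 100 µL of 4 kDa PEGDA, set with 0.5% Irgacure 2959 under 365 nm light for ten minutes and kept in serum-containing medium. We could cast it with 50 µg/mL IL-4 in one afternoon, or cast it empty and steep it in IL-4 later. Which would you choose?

The designs differ in whether a scarce molecule has to live through the chemistry that builds its container. Such chemistry may have only a small appetite for bystanders, but that is enough to exhaust something supplied in traces. Success with a plentiful substitute therefore says little.

The afternoon version exposes 5 µg of IL-4 to initiator radicals, which probably modify it or bind it into the gel. Under these conditions, less than a fiftieth comes out in a form that an ELISA recognises. A perfectly good sensor could appear insensitive, and you might redesign it for nothing.

I would cast it empty, since cytokine at tens of µg/mL is largely lost when photocured in. To stretch release over your month, make the bead from 10% PEGDA plus 5% 3-sulfopropyl acrylate potassium salt, so that an anionic network holds on to the cationic protein. Exclude oxygen while curing, and allow five days of washing in 5 mL PBS at 37 °C. After sterilising and three rinses, steep it in 0.5 mL of IL-4, starting at 2 µg/mL, for a day at 37 °C. Output will decline over the weeks, so judge the sensor against an ELISA of the same medium at each collection.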